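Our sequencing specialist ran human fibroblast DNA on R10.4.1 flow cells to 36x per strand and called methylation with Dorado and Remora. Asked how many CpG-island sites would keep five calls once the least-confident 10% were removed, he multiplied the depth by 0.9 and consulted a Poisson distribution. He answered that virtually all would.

He should expect roughly 10% to drop out. Rejected calls concentrate at certain sites, apparently mostly unmethylated ones, so mean depth misleads and the survivors may overstate methylation. Using one genome-wide cutoff, he should count island sites with at least five calls before filtering and fewer than five after, then divide by all island sites. Sites that started below five belong in a separate tally. He should do likewise for promoters and GC bins. The rough figure has little evidence behind it, so his own count should decide the answer.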